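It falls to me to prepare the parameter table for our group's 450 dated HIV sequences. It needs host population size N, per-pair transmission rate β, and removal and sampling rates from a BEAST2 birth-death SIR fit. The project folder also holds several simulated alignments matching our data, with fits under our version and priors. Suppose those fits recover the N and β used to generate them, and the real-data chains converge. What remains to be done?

My first thought is whether N and β can come from BEAST2 at all. On idealized simulated epidemics, v2.1.3 with default priors misses N upward by about fivefold and typically misses β downward by about tenfold. Its chains converge all the same. If convergence were my only evidence, I'd get those two by approximate Bayesian computation with a tree-shape kernel and retain BEAST2 for removal and sampling.

But results aren't uniform between labs, which is why each group should test its own setup against known values. The fits in our folder are exactly that test. The alignments resemble our data, the version and priors are ours, and both parameters come back correctly across several simulations. Recovering only their product wouldn't have been enough, since opposite errors can partly cancel there. Recovering each one tells me that our setup doesn't show the bias, so I have no reason to add a far slower analysis.

That leaves the ordinary work.

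1. I'll record the BEAST2 version and every prior, keeping them identical to those used on the simulated alignments. The check applies to that configuration, so a later change would mean repeating it.
2. I'll discard burn-in from the converged real-data chains and combine the remaining samples.
3. I'll extract the median and credible interval for N, β, the removal rate and the sampling rate, and state their units.
4. I'll leave the estimates unscaled. Fivefold and tenfold describe errors under particular conditions and aren't correction factors.
5. I'll describe the simulations in the methods and put their true and estimated values side by side in the supplement, so that readers can see why we trust this setup.

All four parameters will go into the table straight from BEAST2, each with its interval.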